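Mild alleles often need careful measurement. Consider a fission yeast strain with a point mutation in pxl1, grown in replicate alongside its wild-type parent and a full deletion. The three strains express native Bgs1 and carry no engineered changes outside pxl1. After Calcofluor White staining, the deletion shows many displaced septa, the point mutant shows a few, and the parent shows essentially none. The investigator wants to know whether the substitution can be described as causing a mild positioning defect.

A mild phenotype can mislead when strains carry GFP-Bgs1. That fusion partially suppresses sliding and septation defects in pxl1Δ, and reportedly helps an rng2 mutant, so measurements in that background probably underestimate Pxl1's contribution. Here Bgs1 is native, and the septa are seen with a stain. No fusion is present to rescue anything, and the direct comparison is valid.

For each singly septated cell, measure the length L and the distance d from the septum to the nearer end. Express displacement as 100 × (L/2 − d)/L. Plot the distribution for each strain and calculate the fraction of septa displaced by more than 10%. Record singly septated and multiseptated cells as separate categories.

Subtract the parent's frequency from that of each mutant, and give confidence intervals across the replicate cultures. The deletion shows what complete loss of function looks like under these conditions. If the point mutant lies above the parent but well below the deletion, describe its positioning defect as mild. No additional strains are needed for that conclusion.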